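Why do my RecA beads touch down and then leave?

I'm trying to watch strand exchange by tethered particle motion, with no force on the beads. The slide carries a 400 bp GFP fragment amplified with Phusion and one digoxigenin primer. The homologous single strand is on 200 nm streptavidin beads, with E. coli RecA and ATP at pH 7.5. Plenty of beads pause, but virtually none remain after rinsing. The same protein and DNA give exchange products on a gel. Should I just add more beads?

More beads will mostly give you more failed encounters. Phusion leaves blunt ends, and short blunt targets barely react in this surface assay at pH 7.5, even when they work in a tube. Give the anchored strand a single-stranded tail at each end. This probably helps invasion and may also relieve twisting strain.

1. Design a 400-nucleotide strand with a 5′ digoxigenin, complementary to the whole invader. Design a 324-nucleotide outgoing strand to cover its middle, leaving 38 bases free on either side. The working range is 35–40.
2. Run separate PCRs for the anchored, outgoing and invading strands, with nested primers for the outgoing one. In each, put a 5′ phosphate on the primer for the strand you don't want, then digest with lambda exonuclease.
3. Gel-purify all three. Anneal the anchored and outgoing strands and gel-purify the hybrid, since any naked anchor can trap a bead by simple hybridization.
4. Immobilize the hybrid. Attach beads to the invader's 5′ end and preform filaments with 2 µM RecA, 2 mM ATP and an ATP regeneration system at pH 7.5.
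5. Record for 15 minutes, wash, and divide the surviving tethers by all pauses over 200 ms. Expect one or two in ten.
6. Accept as products only tethers whose motion matches a 400 bp duplex. To plan recordings, divide the products you need by (encounters per field × 0.15 × 0.65), updating both fractions from your pilot.
7. Run no-RecA, heterologous DNA and ADP controls, which should stay around 1–3%.
8. Separately, put the bead on the outgoing strand. Look for about a fifth to release within 15 minutes, well above controls.

The evidence is limited and the tail design hasn't been optimized, so try your old target alongside. Tails may also allow initiation through RecA-assisted annealing. If you specifically need invasion of intact duplex, keep the blunt fragment, drop to pH 6.5 to favor nucleation, and collect three times as many encounters, expecting roughly 5% to stick.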